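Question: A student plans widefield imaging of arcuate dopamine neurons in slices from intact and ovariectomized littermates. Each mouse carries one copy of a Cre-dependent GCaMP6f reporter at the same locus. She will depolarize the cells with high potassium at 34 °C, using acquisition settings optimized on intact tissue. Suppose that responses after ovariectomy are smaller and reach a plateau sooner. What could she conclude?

Model answer: Unequal gene dosage is the obvious worry, but every mouse has a single copy in the same place.

The weakness is that a measurement window fitted to controls is being applied to cells with a different hormonal history. Fluorescence depends both on the quantity of a probe and on what it senses at rest. Making the genetics identical therefore doesn't guarantee equal baselines, and a group that starts higher meets the instrument's limit earlier.

If ovariectomy brightens these cells, the early plateau could belong to the camera, and the small response could reflect clipping or division by a larger baseline. She might wrongly infer that ovarian hormones sustain calcium entry.

There is a specific reason to check. In neighbouring kisspeptin neurons, gonadectomy can increase resting GCaMP6f fluorescence severalfold while indicator protein appears unchanged and events are no more frequent. Altered calcium regulation is plausible but unproven, and dopamine neurons may or may not behave alike.

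She should pilot both groups with high potassium and look for saturated pixels. She should also image every slice at one common, nonsaturating setting and compare background-subtracted resting fluorescence, allowing for cells being nested within slices and animals. If responses need different settings, she should change only the illumination and measure its power. A smaller response becomes interpretable once she has shown that peaks are on scale and that a higher baseline doesn't account for it.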